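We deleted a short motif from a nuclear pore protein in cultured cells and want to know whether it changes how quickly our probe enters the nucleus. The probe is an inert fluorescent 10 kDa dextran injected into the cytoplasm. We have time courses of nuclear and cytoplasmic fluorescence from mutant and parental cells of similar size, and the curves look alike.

When a reusable carrier moves cargo, delivery capacity is roughly the number of available carriers multiplied by trips per minute. Surplus carriers can therefore conceal slow cycling, and a normal result needs retesting with less carrier.

A small inert dextran, however, diffuses through the pore unaided. Its entry follows dN/dt = k(C − N), where N and C are nuclear and cytoplasmic concentrations. No carrier term appears, so there is no reserve to deplete. Fit k, compare genotypes across independent experiments, and report the difference with its uncertainty as a result about passive entry.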